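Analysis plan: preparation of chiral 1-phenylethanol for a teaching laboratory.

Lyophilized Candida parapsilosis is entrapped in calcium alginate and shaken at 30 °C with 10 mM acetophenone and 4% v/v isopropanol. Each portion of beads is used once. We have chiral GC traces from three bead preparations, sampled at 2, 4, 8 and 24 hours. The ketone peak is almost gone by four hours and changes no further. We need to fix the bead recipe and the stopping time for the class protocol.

Most people would keep the calcium beads and stop the reaction where conversion levels off, and we will do exactly that.

The gelling ion deserves attention when this yeast reduces a ketone sluggishly. Fresh zinc alginate beads can then take the reaction substantially further. Our ketone, however, is nearly consumed within four hours. On such easy substrates the two gels finish at about the same conversion, so a zinc batch is unnecessary.

The analysis will proceed as follows.

1. We will convert peak areas to concentrations using ketone and alcohol standards.
2. We will calculate percent conversion as 100 × alcohol / (alcohol + ketone), checking that the sum accounts for the starting material.
3. We will calculate enantiomeric excess as 100 × (major − minor) / (major + minor).
4. We will report the mean and range across the three preparations at each time.

The class protocol will specify calcium alginate and the earliest sampling time at which all three preparations have reached their plateau, provided that enantiomeric excess is acceptable there.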